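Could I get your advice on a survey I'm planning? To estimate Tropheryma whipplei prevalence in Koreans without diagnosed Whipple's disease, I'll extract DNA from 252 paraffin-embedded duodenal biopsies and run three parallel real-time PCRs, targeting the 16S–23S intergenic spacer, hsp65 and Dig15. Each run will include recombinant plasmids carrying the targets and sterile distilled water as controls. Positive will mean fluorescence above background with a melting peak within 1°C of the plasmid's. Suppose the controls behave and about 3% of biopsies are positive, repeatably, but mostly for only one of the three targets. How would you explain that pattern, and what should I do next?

Formalin fragments and crosslinks DNA, so scarce bacterial targets can drop out, especially in longer amplicons. However, random dropout should change which target appears on repetition, while length bias should consistently favour the shortest. It explains the pattern well only if the positives cluster in that assay.

The extract also supplies abundant human DNA and DNA from other bacteria, neither of which the plasmid or water controls contain. Spacer and hsp65 primers may bind related actinobacteria, and the dye reports any double-stranded product. Unrelated products can readily melt within 1°C of the plasmid and would recur on retesting. A few such samples would account for the whole result, since 3% is only about eight biopsies.

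Microtome blades, water baths and extraction reagents can also introduce DNA, including stray control plasmid, that a PCR water blank misses.

Repeatable single-target signals are therefore most likely off-target amplification, and 3% should not be reported as prevalence. The next step is to size and sequence every positive product, then re-extract fresh sections alongside blank paraffin and uninfected human DNA. Confirmation should use a short, probe-based assay for an independent target, with a similarly sized human amplicon checking DNA quality. Only confirmed biopsies should count.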